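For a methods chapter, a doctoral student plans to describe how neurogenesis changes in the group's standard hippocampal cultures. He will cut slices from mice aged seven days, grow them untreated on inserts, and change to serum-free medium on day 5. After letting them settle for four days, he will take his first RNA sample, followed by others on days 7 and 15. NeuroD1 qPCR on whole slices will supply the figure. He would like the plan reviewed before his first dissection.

Replace NeuroD1 with doublecortin (DCX), and measure it against slices harvested on the day of dissection. NeuroD1 would give him a nearly horizontal line across a period in which granule cell production shrinks by about ninety percent. Waiting four days for a baseline would also miss much of the change, since DCX is already down by about half on day 3.

He should collect replicate pools of four to six slices on days 0, 3, 7 and 15. For each pool, he should normalize DCX to ribosomal protein S12 and divide by the day 0 average. Hes5 can be added as a second indicator. Both should reach roughly a quarter of baseline, which signals the decline but understates its size. Fresh hippocampus from littermates at matching ages is needed before he attributes it to culture.

The chapter should leave the cause of steady NeuroD1 open, and should not assume that bulk NeuroD1 is reliable in fresh tissue either. He should proceed with the DCX series and count newborn cells for any later treatment comparison.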